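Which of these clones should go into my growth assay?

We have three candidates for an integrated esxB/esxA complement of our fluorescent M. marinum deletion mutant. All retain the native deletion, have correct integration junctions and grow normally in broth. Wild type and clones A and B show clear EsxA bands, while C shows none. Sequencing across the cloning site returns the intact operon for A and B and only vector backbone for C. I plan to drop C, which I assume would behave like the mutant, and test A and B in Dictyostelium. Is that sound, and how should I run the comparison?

The sequence from clone C contains only backbone, and that settles it. With the native locus deleted and no insert, C has no esxA gene. Its blank lane means what you think it means, and you should expect mutant-like growth.

A missing band becomes misleading when a clone carries a correct, intact copy of the operon. Such a clone can grow roughly like wild type, apparently because growth needs less EsxA than a blot detects, although the evidence for this is limited. Clone C cannot make even a trace, so longer exposures would be wasted on it. Go ahead as planned.

1. Remove C from the candidates, and label any stock you keep as empty vector.
2. Record A and B as your chosen clones before infecting. Report both, so that the outcome does not influence the selection.
3. Fix the time point for the comparison in advance.
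4. Infect Dictyostelium with A, B, wild type and the deletion mutant in parallel, and confirm that starting loads are similar.
5. Record bacterial fluorescence for about 72 hours at 25°C. Perform at least three independent experiments.
6. Normalize each curve to its first reading. From the fold changes at your chosen time, calculate (complement − mutant)/(wild type − mutant). Zero means no rescue, and one means full rescue.
7. Estimate uncertainty from the variation between experiments. Accept a clone if it reproducibly outgrows the mutant and approaches wild type.

If A or B fails, examine the envelope lipid PDIM by thin-layer chromatography. A hemolysis test is no substitute, because bacteria lacking PDIM can lyse red cells normally and still grow poorly in amoebae.

Present the western separately as a description of expression. Restored growth does not demonstrate normal secretion, vacuole damage or virulence in animals, so measure those directly if your argument relies on them.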